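Cells engineered to make the clock protein CRY1 can show tenfold more of its messenger RNA yet less total protein, possibly because it suppresses its own production and its protective partners. Its targets are repressed nonetheless. Picking clones by abundance discards working ones, as can any selection on an expected appearance.

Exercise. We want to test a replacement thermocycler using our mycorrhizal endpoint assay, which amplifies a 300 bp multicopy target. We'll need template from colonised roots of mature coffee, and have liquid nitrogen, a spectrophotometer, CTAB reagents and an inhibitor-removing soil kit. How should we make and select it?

Solution. Selecting template invites ranking by a convenient number, which fails when function and number part company. Purity ratios are our protein blot: compounds from phenolic-rich roots depress them without necessarily impairing polymerase. Choosing the best ratio could discard working DNA and get a sound machine blamed.

The limited evidence favours the kit, whose extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, while marginally cleaner-looking CTAB extracts can fail. Extract 250 mg of ground roots and dilute to a nominal 20 ng/µL, even though absorbance probably overstates the DNA. On a trusted cycler, run 2 µL in 25 µL for 35 cycles. Take an extract to the new machine if it gives a distinct 300 bp band and the no-template control is blank.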